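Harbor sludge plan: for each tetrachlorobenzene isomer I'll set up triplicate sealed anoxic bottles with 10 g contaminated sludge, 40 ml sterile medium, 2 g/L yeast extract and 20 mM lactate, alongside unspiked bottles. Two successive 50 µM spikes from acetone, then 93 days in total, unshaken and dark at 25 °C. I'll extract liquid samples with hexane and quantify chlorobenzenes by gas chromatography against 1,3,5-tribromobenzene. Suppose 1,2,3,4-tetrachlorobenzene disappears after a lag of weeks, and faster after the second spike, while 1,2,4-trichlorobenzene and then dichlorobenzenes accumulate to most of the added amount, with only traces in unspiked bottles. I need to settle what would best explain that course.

If I follow a tetrachlorobenzene molecule into the bottle, I expect it to partition into sludge organic matter within hours to days, with a little entering the headspace. Could that explain its disappearance from the liquid? Sorption could lower early readings, but neither it nor leakage removes chlorine. With most of the added amount recovered as products, those losses must be minor, and the unspiked bottles exclude old contamination as the main source.

The molecule also meets sulfide, reduced iron and perhaps free cofactors. Could they reduce it? Chlorobenzenes react sluggishly under these mild conditions, and I would not expect chemistry alone to wait weeks, convert most of the dose and then accelerate on respiking. Autoclaved bottles would test this directly.

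A dechlorinating bacterium, meanwhile, sits undisturbed without oxygen, receiving hydrogen and acetate from fermentation. Initially rare, it multiplies on the new electron acceptor, so the second spike meets a larger, active population.

I would attribute the course to microbial reductive dechlorination, most likely organohalide respiration with enrichment of the responsible organisms. They remove a doubly flanked chlorine to give 1,2,4-trichlorobenzene, followed by another to give dichlorobenzenes, leaving the ring intact.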